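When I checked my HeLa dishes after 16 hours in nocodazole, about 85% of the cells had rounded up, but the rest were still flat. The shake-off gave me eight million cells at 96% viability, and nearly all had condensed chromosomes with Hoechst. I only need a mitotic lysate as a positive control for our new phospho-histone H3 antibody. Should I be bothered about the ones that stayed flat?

No, 85% rounded is a normal result for HeLa after 16 hours in nocodazole. Their cycle takes roughly 20 to 24 hours, so most of the flat cells simply hadn't reached mitosis, and the shake-off left them behind anyway. Your harvest is healthy, mitotic and enough for dozens of lanes.

Wash the cells in cold PBS, lyse directly in about 800 µL of SDS sample buffer, heat at 95 °C for five minutes and sonicate to shear the DNA. Avoid a cleared mild-detergent lysate, because most of the histone ends up in the discarded pellet. Run 5 to 10 µL on a 15% gel, transfer to a 0.2 µm membrane and block in BSA. Expect a band near 17 kDa, much stronger than in an equal load of untreated cells, and freeze the rest in aliquots at -80 °C.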